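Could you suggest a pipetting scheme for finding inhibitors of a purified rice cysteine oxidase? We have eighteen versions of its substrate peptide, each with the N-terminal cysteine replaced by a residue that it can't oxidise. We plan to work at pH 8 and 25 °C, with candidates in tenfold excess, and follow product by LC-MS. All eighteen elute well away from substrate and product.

With so much extra peptide, ion suppression is the obvious concern, but your chromatography takes care of that.

I'd think harder about when the enzyme meets something it may bind but cannot process. Given time alone with such a molecule, an enzyme can end up in a different state from its control, so the rate reflects its history as well as any competition.

Your analogues would get that time in a conventional preincubation. With Arabidopsis PCO4, a few minutes with unreactive substrate mimics can raise the rate several-fold, enough to make an inhibitor look like an activator, probably because a more active conformation outlasts the binding. For rice this is only a suspicion, but you could end up discarding your best compounds.

Make a double-strength enzyme mix with Fe(II) and ascorbate, and a double-strength substrate mix with TCEP. Put the candidate in the substrate mix, so that both peptides reach the enzyme together. For a few candidates, also run wells with the candidate in the enzyme mix. Give both arrangements vehicle and unrelated-peptide controls, hold for six minutes, combine equal volumes and measure initial rates relative to vehicle. If the orders agree, either will do. If preincubation gives higher ratios, screen all eighteen by simultaneous addition.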